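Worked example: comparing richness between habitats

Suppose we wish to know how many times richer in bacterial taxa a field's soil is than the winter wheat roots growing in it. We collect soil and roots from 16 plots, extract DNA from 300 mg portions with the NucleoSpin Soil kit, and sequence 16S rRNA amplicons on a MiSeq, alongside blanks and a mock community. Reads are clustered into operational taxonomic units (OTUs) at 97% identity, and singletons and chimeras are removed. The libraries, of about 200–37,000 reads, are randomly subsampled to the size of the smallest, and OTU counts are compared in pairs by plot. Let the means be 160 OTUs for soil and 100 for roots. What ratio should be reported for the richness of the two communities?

Dividing 160 by 100 gives 1.6, but the meaning of that figure depends on the sampling depth. Every library has been reduced to about 200 reads, so no sample can show more than about 200 OTUs. With roots at 100, the ratio could not exceed about 2, however rich the soil really was.

Subsampling would be harmless to the ratio if it captured a similar fraction of each community's taxa. Here, finding 160 OTUs among 200 reads means that at least 120 were seen only once in the subsample. Roughly 60% or more of additional soil reads would therefore belong to taxa not yet seen, and the accumulation curve is still climbing steeply. Roots, averaging two reads per OTU, are also incompletely sampled, but are repeating taxa much sooner. Equal read counts are unlikely to have given equal completeness.

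The distortion can be large. As a rough illustration, perfectly even communities of about 430 and 125 taxa would yield these same counts, although their true ratio is about 3.4. Real soil commonly holds thousands of OTUs with a long tail of rare ones, so the ratio could be higher still. The two means cannot determine it, and pairing by plot does not remove a compression shared by all plots.

No community richness ratio should be reported from these counts. The value 1.6 describes only OTUs observed per 200 reads, and probably understates the soil's advantage substantially. The shallow libraries should be resequenced or dropped along with their plot partners, and the comparison repeated at many thousands of bacterial reads, excluding wheat plastid and mitochondrial sequences. Paired ratios should then be compared at matched coverage, estimated before genuine singletons are discarded, with accumulation curves showing whether the ratio has stabilised.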